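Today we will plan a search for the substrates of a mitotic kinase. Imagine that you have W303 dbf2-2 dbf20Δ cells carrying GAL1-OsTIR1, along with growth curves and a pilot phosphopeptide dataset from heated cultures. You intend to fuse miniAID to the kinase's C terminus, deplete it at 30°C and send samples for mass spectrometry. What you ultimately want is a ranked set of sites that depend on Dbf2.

Start by installing CDC14-TAB6-1, because otherwise you will have no strain to sample. With Dbf20 absent, a C-terminal tag on weakened Dbf2-2 is lethal before you add any auxin or galactose, and one miniAID repeat is as fatal as three. This dominant allele eases Cdc14 release, partly bypassing the step downstream of Dbf2. Now add 3×miniAID. The cells grow, but galactose plus auxin still halts proliferation. Since Cdc14 is a phosphatase, rank your sites against controls that also carry the bypass, matched for temperature, sugar, auxin and cell-cycle stage.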